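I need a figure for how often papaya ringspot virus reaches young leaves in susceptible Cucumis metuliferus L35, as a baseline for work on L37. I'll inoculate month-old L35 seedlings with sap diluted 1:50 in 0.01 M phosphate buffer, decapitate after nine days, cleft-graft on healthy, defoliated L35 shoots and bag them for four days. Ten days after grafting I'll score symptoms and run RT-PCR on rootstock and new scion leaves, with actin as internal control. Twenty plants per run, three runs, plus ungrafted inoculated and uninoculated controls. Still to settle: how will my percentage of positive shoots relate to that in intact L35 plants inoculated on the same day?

The comparison turns on whether the virus has both a source and a route into the scion by the time I sample. Nine days should be enough for systemic infection to be getting established in a susceptible cucurbit, and the rootstock RT-PCR will identify any plants in which inoculation failed. Such failures should be equally common in the intact group.

My main worry would be the junction, since the virus travels in phloem and I am cutting that route. To lower the final percentage appreciably, a fair share of unions would have to stay unconnected for nearly all ten days. Young cucurbits graft readily, however, and these are grafts within one line, so I would expect phloem to reconnect in roughly four to seven days. Defoliation also makes the scion a strong sink, drawing sap and virus from the rootstock into exactly the leaves I will test. A scion that is expanding new leaves is good evidence of a working union, while a failed graft will usually wilt or stall. Wound responses are unlikely to make a susceptible line resistant to a continuous supply of virus.

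I also wonder about the shorter exposure. Intact plants will have had nineteen days, whereas scions will have been connected for only several. That could leave symptoms faint or absent in some infected scions, but RT-PCR needs far less virus than a visible mosaic does, so the delay should cost few positives.

I therefore expect the percentage of RT-PCR-positive shoots to be about the same as in intact L35, probably at or near 100% if inoculation takes well, with at most a small shortfall from slow unions. I would use the RT-PCR figure as the baseline for L37, keep leaves on the rootstocks to feed the scions, and record failed grafts separately. The design can stand as planned.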